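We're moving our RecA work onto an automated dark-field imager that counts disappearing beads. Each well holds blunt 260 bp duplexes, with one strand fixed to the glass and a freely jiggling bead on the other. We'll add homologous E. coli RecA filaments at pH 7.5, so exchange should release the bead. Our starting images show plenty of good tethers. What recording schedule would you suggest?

Change the target before scheduling anything. Short, blunt, immobilized duplexes barely exchange without force at pH 7.5, whichever instrument watches them, so you would mostly count spontaneous detachment. Shorten the bead-bearing strand to expose 35–40 nucleotides at each end of the anchored strand, keep both tails complementary to the invader, and gel-purify the hybrid. The tails probably help pairing begin. Then image at intervals for two hours, expecting over half the beads to leave. That estimate is thinly supported, so pilot it beside wells lacking RecA.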